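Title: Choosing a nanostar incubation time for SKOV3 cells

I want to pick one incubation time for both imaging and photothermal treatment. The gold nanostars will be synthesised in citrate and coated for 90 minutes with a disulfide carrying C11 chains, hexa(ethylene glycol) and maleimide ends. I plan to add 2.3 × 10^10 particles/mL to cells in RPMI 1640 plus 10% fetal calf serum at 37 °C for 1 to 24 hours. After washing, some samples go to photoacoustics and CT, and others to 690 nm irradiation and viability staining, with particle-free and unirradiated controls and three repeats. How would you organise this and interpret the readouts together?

Run one shared time course, such as 1, 3, 6, 12 and 24 hours, and choose the earliest time that gives near-maximal imaging signal and strong laser-dependent killing while unirradiated cells stay healthy. Expect uptake to rise over several hours and then slow, so the choice will probably fall in the later part of that range.

For each of three independent repeats, split identically incubated and washed cells between the readouts. Image equal cell numbers in equal volumes, subtract the particle-free background, and take photoacoustic measurements at 690 nm. For treatment, hold power density, spot size, duration and cell density constant. At each time, include particles plus laser, particles alone, laser alone and neither. Stain after a fixed recovery period and count detached cells as lost.

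Could warm, salty medium clump or round off the stars during incubation? That would be a real risk for bare citrate particles, but yours are coated. The C11 chains form a packed, sulfur-anchored layer that slows gold rearrangement, while the ethylene glycol segments and adsorbed serum proteins keep particles apart. A day at 37 °C is mild for such particles, so I would use the medium and time range as planned.

The readouts should rise together because all depend on cell-associated gold. CT reports gold mass regardless of shape, but it is insensitive, needing roughly a milligram per mL in the pellet for clear contrast. A flat early CT signal alongside a positive photoacoustic signal therefore indicates modest loading. Photoacoustics reports light absorption and should best predict heating. Killing will behave more like a threshold, appearing once the cells hold enough gold to reach a damaging temperature.

Death confined to the illuminated area of loaded cells, with all three controls viable, demonstrates photothermal killing. If 12 and 24 hours perform alike, choose 12.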